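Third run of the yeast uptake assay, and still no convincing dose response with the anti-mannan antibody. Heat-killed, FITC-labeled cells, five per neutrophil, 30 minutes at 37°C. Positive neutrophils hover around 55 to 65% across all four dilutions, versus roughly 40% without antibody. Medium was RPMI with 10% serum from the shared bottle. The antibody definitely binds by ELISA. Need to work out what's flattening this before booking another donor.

The serum is the first suspect. If it isn't heat-inactivated, complement will opsonize yeast without your antibody, and if it's human, it probably contains anti-mannan antibodies that survive heating. Replace it with 0.5% BSA or human serum albumin.

If that isn't enough, there are three other likely contributors:

- Heat killing exposes β-glucan, which neutrophils recognize directly. Drop to one or two yeast per cell and 10 to 15 minutes to reduce that background.
- Attached yeast may be counted as uptake. Quench external FITC with about 0.2% trypan blue just before acquisition, and check it against a sample kept on ice.
- All four dilutions may be saturating, since they do sit above background. Try tenfold steps from 10 down to 0.001 µg/mL.

Before booking anyone, titrate the antibody on the actual yeast by flow with a fluorescent secondary, which confirms binding and finds the useful range. Check the isotype too, as IgM would need complement and mouse IgG1 engages human receptors unevenly. Reanalyze the old files for FITC intensity, which may show a response that percent positive hides.

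With the next donor, compare shared serum against albumin, each with the wider titration, isotype and no antibody, at the lower ratio and shorter time. If background stays high in albumin, switch to mannan-coated beads.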